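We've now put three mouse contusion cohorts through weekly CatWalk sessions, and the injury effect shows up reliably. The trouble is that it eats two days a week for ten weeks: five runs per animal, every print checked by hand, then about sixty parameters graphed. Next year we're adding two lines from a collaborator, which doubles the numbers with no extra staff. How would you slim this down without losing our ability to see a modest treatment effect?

I'd cut to four sessions and one primary outcome, and keep the animal numbers, since those matter most for power. Record at baseline, around week 3 once stepping returns, and at weeks 6 and 10. Even with twice the mice, that is about a fifth less work than now.

Use your three cohorts to choose the outcome, or a small composite, plus three or four secondary measures. Favour ones that track spared tissue among injured mice, since separating injured from sham is too easy a test. Choose on two cohorts and confirm on the third. Then simulate a modest effect, say 20 to 25% recovery of the deficit, and compare power with fewer sessions and with three runs against five. If three hold up, use three.

Set run acceptance limits during recording, classify automatically, and review only flagged prints, after validating this against your hand-checked data. Poor steppers will probably still need full review. Script the graphs and a single mixed model that includes baseline.

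Before committing, run about eight uninjured mice from each new line. Backgrounds differ in speed and willingness to cross, and a line that already walks irregularly, as A/J can, may hide an injury effect on regularity index or print position. If so, check in a small sham and injured pilot whether paw support patterns, such as girdle or four-paw support, work better for that line. Give each line its own controls, and keep BMS as a quick fallback.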